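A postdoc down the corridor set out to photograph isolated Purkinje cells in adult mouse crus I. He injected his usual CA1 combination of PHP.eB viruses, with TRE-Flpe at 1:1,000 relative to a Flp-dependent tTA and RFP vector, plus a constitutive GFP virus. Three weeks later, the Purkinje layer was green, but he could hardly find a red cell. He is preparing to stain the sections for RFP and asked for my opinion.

Staining is the usual first move, but it cannot reveal cells that never switched on. The GFP shows that delivery worked. Purkinje cells need much more Flpe driver than CA1 neurons to start the feedback, with a driver:amplifier ratio near 1:30. At equal titres, he should mix 3 µl of RFP amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker. That ratio is provisional, so he should also test 1:10 and 1:100. Only the driver should vary, because diluting everything makes activation fall nonlinearly.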